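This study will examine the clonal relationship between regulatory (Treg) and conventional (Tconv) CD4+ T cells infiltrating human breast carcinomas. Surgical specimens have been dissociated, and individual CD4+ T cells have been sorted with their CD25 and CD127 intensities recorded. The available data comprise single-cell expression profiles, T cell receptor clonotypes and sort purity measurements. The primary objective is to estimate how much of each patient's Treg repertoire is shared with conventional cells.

The main analytical decision is to keep CD25+CD127+ cells separate. Blood conventions would assign them to Tconv, but in breast tumors they can resemble activated Tregs and take part in much of the sharing with Tregs. Merging them with Tconv could inflate the primary estimate, while excluding them would conceal a possible intermediate.

1. We will define Tconv as CD25-negative regardless of CD127, Tregs as CD25+CD127-low, and double-positive cells as CD25+CD127+. The last group will provisionally be considered Treg-like.

2. We will test that assignment against both other groups within each tumor. We expect regulatory genes (FOXP3, IL2RA, CTLA4, TIGIT, ENTPD1), tumor Treg genes (CCR8, LAYN, MAGEH1, IL1R2) and activation genes (TNFRSF4, TNFRSF9, TNFRSF18) to distinguish double-positive cells from Tconv, though not necessarily from Tregs. IL7R should be detectable but below Tconv levels. High CD40LG, TCF7 and ANXA1 without the Treg program will favor conventional identity. We will examine individual cells because averages can hide mixtures.

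3. We will flag cells in the Treg gate with little FOXP3 and high CXCL13, PDCD1 and IFNG as uncertain.

4. For each patient, we will calculate all three pairwise Morisita–Horn similarities as 2Σpᵢqᵢ / (Σpᵢ² + Σqᵢ²), where pᵢ and qᵢ are the frequencies of clone i in the two groups.

5. We will list clones common to all three groups and sum the within-Treg frequencies of clones shared with each other group.

6. We will compare sharing with measured impurity, since 1–3% contamination can explain clones that dominate one group but are rare in another.

7. We will merge groups only in a sensitivity analysis.

Evidence for the expected phenotype is limited and comes largely from treated tumors, which makes step 2 essential. We will not infer suppressive function, lineage stability or direction of conversion from these data.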